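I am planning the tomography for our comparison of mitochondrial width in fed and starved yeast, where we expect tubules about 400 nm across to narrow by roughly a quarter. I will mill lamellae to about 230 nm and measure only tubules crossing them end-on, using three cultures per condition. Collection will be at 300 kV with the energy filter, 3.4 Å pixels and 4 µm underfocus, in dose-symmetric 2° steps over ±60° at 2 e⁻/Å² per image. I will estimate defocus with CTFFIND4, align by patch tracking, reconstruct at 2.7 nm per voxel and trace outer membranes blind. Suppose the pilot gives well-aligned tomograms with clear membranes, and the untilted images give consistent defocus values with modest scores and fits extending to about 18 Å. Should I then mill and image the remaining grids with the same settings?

The change you expect is about 100 nm, or roughly 37 voxels in your reconstruction, and that is the scale against which to judge the pilot. Modest CTFFIND4 scores are unsurprising when only 2 e⁻/Å² passes through 230 nm of cytoplasm, because there is little signal in the outer Thon rings. What matters is whether the resulting uncertainty could move a traced membrane appreciably.

At 300 kV and 4 µm underfocus, the first zero of the contrast transfer function lies near 28 Å. Your 2.7 nm voxels can represent detail only down to 54 Å, so everything you retain is coarser than the first contrast reversal. Fits to 18 Å already extend well beyond what you use, and their consistency suggests that the defocus is being estimated sensibly. The tilted images will fit less well, but defocus differences of several hundred nanometers would still leave that first zero outside your retained range.

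The missing wedge could matter more for a width measurement, since it erases membranes lying flat in the lamella. Your end-on tubules have walls running roughly along the beam, which is the favorable orientation for seeing the whole outline. That choice also lets a 400 nm tubule show its full width in a thinner slab. Slight obliquity lengthens the profile in one direction, but even 15° adds less than 4%, against an expected change of 25%.

Your total exposure of about 122 e⁻/Å² will damage fine molecular detail, yet it is ordinary for cellular tomography, and clear, well-aligned membranes argue against serious distortion. The main remaining uncertainty is variation among your three cultures per condition, which better ring fits would not reduce. Thinner lamellae might improve the scores, but at the cost of more breakage and less tubule length from which to judge orientation.

With that pilot, I would be confident that the imaging can resolve the narrowing you expect. Go ahead and mill and image the remaining grids with the same settings.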